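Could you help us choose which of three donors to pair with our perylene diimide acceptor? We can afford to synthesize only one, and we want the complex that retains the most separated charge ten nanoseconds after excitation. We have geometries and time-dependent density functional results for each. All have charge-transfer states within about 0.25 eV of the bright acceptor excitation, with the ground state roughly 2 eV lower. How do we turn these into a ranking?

Your ranking will depend heavily on recombination, so spend your effort on the couplings to the ground state. Use multistate fragment charge difference for them.

The two-state version looks adequate across a 2 eV gap, but its coupling is roughly half the gap times an off-diagonal charge element. Whatever that element borrows from neighbouring excitations is magnified by the gap. The result can be 30 to 100 times too high, which means three to four orders of magnitude in rate. Separation couplings tend to change by no more than a factor of three, up or down. Some recombination channels are unaffected, and high charge-transfer purity will not tell you which, so you cannot count on errors cancelling between candidates.

Follow this plan for each complex.

1. Obtain the excited states using an optimally tuned range-separated functional.
2. Calculate the complete donor-minus-acceptor charge matrix, covering the ground state, the bright excitation, and all other low-lying local and charge-transfer states.
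3. Find its eigenvectors, and divide them into neutral and charge-transfer sets by eigenvalues near 0 and ±2.
4. Rewrite the adiabatic Hamiltonian in those eigenvectors and diagonalize within each set. The elements linking the sets are your couplings.
5. Extend the calculation to higher states until the couplings level off, paying closest attention to recombination.
6. Relax the geometries and use state-specific solvation for driving forces, as linear-response solvation can place charge-transfer states too high.
7. Combine Marcus–Levich–Jortner rates for every channel with internal conversion, then rank by charge-separated population at ten nanoseconds. These rates assume weak coupling and localized states.

Laboratories have not all found the same behaviour, so check whether the two treatments actually differ for your candidates. Before committing, test the workflow against a related complex with measured kinetics, and see whether the winner survives plausible changes in driving force and reorganization energy.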